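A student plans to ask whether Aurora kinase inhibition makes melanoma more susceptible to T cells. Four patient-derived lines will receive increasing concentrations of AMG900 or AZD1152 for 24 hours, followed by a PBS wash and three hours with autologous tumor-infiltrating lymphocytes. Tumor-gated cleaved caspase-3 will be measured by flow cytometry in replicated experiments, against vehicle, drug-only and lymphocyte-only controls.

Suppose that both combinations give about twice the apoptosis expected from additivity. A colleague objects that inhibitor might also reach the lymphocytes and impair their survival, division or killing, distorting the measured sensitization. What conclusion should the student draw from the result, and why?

In this assay, the tumor cells are treated and washed before lymphocytes are added, so the lymphocytes meet only residual inhibitor for three hours. Aurora kinases act mainly in mitosis, whereas killing over that period uses preformed granules and needs no division. Carryover should therefore have little effect, and any impairment would reduce killing, so it could not create the excess observed. Tumor gating excludes dying lymphocytes, and the single-treatment controls account for each agent's own contribution.

The student should conclude that Aurora kinase inhibition sensitizes these melanoma lines to autologous T cells in vitro, giving about twice the additive apoptosis. Agreement between two different inhibitors supports an on-target effect.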